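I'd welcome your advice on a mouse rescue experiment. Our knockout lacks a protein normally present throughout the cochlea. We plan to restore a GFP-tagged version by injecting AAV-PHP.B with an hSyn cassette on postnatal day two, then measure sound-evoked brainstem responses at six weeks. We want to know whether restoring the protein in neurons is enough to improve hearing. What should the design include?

An hSyn promoter does not guarantee neuron-only expression in the cochlea: with AAV-PHP.S, it can label gerbil inner hair cells too. Reports that PHP.B spares them rest on very few visible cells, so check your mice.

Stain about three treated ears and an untreated littermate's ear for GFP and markers of both cell types. In each turn, count the inner hair cells present and those expressing GFP. Exclude hair cell expression as the source of rescue only if the row is whole and negative while neurons are positive. If both express, report both and retest with a vector that passes this count.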